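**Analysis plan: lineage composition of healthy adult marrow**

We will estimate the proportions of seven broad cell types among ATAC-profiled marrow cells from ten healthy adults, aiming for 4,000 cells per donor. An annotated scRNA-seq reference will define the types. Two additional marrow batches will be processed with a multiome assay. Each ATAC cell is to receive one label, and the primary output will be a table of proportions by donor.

**Data and rationale.** ATAC fragments arise where a transposase reaches open chromatin. Only some accessible sites are captured in each nucleus, leaving a sparse peak matrix. The same fragments can be pooled by gene to give gene activity. In healthy human marrow, this input misclassifies broad types less often than peaks when labels pass through a multiome bridge, with either Seurat or partial least squares (PLS). Because mislabelling can distort proportions, gene activity will be our primary input. Noise reduction is a plausible but unverified reason for its advantage; peaks may instead require more tuning or more bridge cells.

**Features.** We will count fragments over gene bodies extended 2 kb upstream, following convention. Bridge and query will share gene definitions and normalization.

**Transfer.** Reference labels will be encoded in seven columns, with +1 for membership and −1 otherwise. A PLS model, initially with seven components, will be fitted to reference RNA and applied to bridge RNA. Its scores will be rescaled as in the Φ-Space package and retained as continuous values. A second model will predict these scores from bridge gene activity. We will apply it to the query, rescale its output, and assign the label with the largest score. These are practical settings with no claim to be optimal.

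**Validation.** The advantage is not established for every reference or for standalone scATAC-seq queries. As a local check, both multiome batches will be labelled from RNA using the reference vocabulary. Each will serve in turn as bridge while the other is predicted from ATAC alone, using gene activity and our standard peak pipeline on the same cells and reference. We will compare type-specific error rates and their mean. This assesses performance on multiome cells and does not identify a mechanism.

**Decision rule.** Peaks will be retained if they consistently match or outperform gene activity for our seven types. Otherwise, donor proportions will be calculated from the gene activity labels.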